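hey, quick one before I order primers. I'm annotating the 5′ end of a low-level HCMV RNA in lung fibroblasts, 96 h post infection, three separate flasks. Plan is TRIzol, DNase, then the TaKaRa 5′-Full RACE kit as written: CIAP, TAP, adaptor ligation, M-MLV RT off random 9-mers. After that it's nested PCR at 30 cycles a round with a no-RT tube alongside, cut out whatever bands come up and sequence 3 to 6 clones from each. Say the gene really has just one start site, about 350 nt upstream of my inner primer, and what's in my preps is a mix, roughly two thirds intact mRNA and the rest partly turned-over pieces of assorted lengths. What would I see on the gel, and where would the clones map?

If this gave you a false start site despite a clean no-RT tube, the likeliest culprit would be adaptor ligated to a broken RNA. That product also depends on RT, so your control can't see it. However, ligation needs a 5′ phosphate. Fragments with 5′ hydroxyls can't ligate, CIAP strips the phosphates from the others, and TAP then exposes a fresh one only on capped RNA. Even if roughly 1% of fragments escaped CIAP, intact ends would outnumber them about 200 to 1, with the escapees scattered over many positions. CIAP would have to fail badly for them to compete.

Nested PCR does favour short products, and with only a handful of templates it could turn a stray molecule into a band. That would probably differ between flasks, though, whereas the real start would recur. A minus-TAP reaction would check any such band.

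Expect one dominant band from all three flasks, at about 350 bp plus the adaptor segment and any primer length you haven't counted, with an empty no-RT lane. Nearly all its clones should join the adaptor at the same start site, give or take a few nucleotides. The degraded third should be essentially invisible, so go ahead and order the primers.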